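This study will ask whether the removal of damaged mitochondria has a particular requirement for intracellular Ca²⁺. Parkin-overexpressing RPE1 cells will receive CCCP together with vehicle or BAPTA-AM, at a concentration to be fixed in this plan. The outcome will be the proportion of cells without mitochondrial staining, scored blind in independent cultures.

The primary comparison will be vehicle against 5 µM BAPTA-AM, which inhibits clearance in this system without detectably altering autophagic flux. We exclude 10 µM because it markedly suppresses general autophagy, leaving any block uninterpretable as specific to mitophagy. Any other concentration or system will first undergo an LC3 flux assay with and without bafilomycin A1. Whether 5 µM acts by chelation or through another target is unsettled. We will therefore attribute reduced clearance to Ca²⁺ only if an independent approach agrees, such as silencing all three IP3 receptors together with separate flux controls.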